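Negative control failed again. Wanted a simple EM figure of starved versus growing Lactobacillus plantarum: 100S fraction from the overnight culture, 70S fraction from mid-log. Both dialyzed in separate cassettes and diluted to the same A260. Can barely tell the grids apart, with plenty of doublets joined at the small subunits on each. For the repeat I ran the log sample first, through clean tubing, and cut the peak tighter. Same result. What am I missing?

My best bet is that your log 70S particles are pairing into real 100S after the gradient. Your repeat makes carryover unlikely, and L. plantarum has long hibernation promoting factor (HPF), which Firmicutes can make during exponential growth. HPF is itself a dimer, so a ribosome carrying it could sediment at 70S and later catch a vacant partner, however tightly you cut.

That mechanism is unproven, so rerun the dialyzed 70S on a gradient and check for HPF by immunoblot or mass spectrometry. A new 100S peak means the dimers exist before gridding.

Otherwise, I'd consider these:

- The dialysis buffer encourages pairing. High magnesium, polyamines and low salt do this, so try 10 mM magnesium and 100 mM ammonium chloride without polyamines.
- Crowding mimics dimers, although consistent small subunit contacts argue against it. Chance pairs should fall away on fivefold dilution.
- The cassettes shared a beaker. The HPF dimer is about 44 kDa, so transfer is conceivable through a 100 kDa membrane, though not a 10 kDa one.

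To reduce HPF, try harvesting at OD600 0.2 to 0.3 after two successive dilutions in fresh medium. You can also grid the log fraction straight off the gradient after a spin desalting column, alongside a portion dialyzed alone. Neither guarantees monomers, so for a true negative control, delete hpf or its C-terminal dimerization domain.

For the figure, let the gradient traces carry the starved versus growing comparison. Count dimers (D) and monomers (M) among a few hundred particles per condition and report 2D/(2D+M), the fraction of ribosomes in dimers. This describes the grid and may not reflect the cell. Don't subtract the log sample as background, since its doublets are probably real.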